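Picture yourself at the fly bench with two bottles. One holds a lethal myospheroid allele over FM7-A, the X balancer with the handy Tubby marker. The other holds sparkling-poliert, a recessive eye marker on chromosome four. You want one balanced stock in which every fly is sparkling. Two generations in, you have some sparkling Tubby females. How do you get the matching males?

You change balancers. A Punnett square promises you those males, but FM7-A is really an X;4 translocation, so ordinary ratios are unsafe for both chromosomes. Its rDNA and vital X-tip genes ride on a fourth chromosome with no visible marker. Give a balancer male two sparkling fourths, and you have taken away his only X tip. He dies, while his sister gets by on her other X. So put myospheroid over a fluorescent FM7c first, and make sparkling homozygous afterward. That last step also clears out the hidden piece.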